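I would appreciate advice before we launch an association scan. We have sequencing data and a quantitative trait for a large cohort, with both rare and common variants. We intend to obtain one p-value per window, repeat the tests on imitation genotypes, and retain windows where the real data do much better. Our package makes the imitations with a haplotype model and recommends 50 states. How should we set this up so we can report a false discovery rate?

Change the generator first. Your package makes hidden Markov model knockoffs, and with window-by-window p-values these can yield more false discoveries than requested in either frequency class. The recommended state count does not prevent this. The suspected mechanism is that the imitations capture too little of the signal spilling over from correlated causal variants.

Sequential regression knockoffs are the safer partner for your score. Cluster tightly linked variants, fit each dosage in turn on correlated neighbors outside its cluster plus their completed knockoffs, and add reshuffled residuals to the fit. Create five sets jointly and apply identical ancestry-adjusted tests throughout.

Then test the combination on your own genotypes, because the supporting evidence comes from limited simulations. Generate several hundred traits with realistic, known causal effects and run the entire selection on each. Average false selections divided by max(1, total selections), trying several tolerances for distance from a causal variant. Claim your target only if that average meets it.

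This warning does not establish that your package fails with joint scores such as lasso coefficients. That pairing would need its own check.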